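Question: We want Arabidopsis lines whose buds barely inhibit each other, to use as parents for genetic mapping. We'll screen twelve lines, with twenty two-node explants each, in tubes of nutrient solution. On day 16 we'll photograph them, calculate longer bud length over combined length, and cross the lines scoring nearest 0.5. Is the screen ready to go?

Best answer: You're selecting on a snapshot taken long after the response begins, and by then compensation may have undone an early effect. The antioxidant tempol is a useful example. It lowers a damage marker in inflamed mouse skin within half an hour, but next-day samples show no reduction.

Your perishable signal is the length difference. In some genotypes the dominant branch often stops, letting the suppressed bud catch up. Such a line could score near 0.5 despite strong inhibition, and you might spend generations mapping branch arrest by mistake.

Two good-sized branches qualify a parent only if they grew simultaneously. Take your photographs daily, and score only explants in which a bud exceeds about 2.5 mm/day. Plot top against bottom length over time for each one. Choose lines whose paths mostly stay near the diagonal, and set aside those that reach it only after running along an axis.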